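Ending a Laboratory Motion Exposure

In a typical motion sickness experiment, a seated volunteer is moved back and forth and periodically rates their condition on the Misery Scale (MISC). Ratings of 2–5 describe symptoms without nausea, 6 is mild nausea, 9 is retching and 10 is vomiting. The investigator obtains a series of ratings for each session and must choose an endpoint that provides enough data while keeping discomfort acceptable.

These series arise from people assigning ordered labels to their sensations, and recording usually ends with the motion. The labels carry no information about duration, and whatever happens next goes unrecorded. A tidy curve ending at 6 can therefore belong to someone who vomited seconds later, even after a long plateau.

Choose between two policies. Where vomiting is unacceptable, halt at the first rating of at least 5, or at 4 for greater caution, recognising that neither is proven protection. Otherwise, halt at 6 and treat retching or vomiting as expected. Multiply the number of participants by roughly 6–25% for single sessions, and use the top of that range for consent and cleaning. Over several sessions, anticipate it in about a quarter of people.

Under either policy, require immediate reports of change and never lengthen exposure because the trend looks calm.

These estimates have a narrow basis in strong oscillation without vision and may not apply to gentle driving. Check them in a pilot that continues observation through recovery, counting events per person and per session.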